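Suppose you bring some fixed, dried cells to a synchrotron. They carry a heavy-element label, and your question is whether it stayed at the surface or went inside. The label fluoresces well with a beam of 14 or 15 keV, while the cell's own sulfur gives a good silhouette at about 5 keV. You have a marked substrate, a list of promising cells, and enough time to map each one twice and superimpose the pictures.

Most of you would start with the silhouette. Please start with the label, and leave 5 keV until the end. A cell can shrink during that low-energy scan even after fixation and drying. Imagine tracing around a balloon, letting out some air, and then plotting the dots painted on its skin. They land inside your tracing. Lining up marks on the table won't help, and a substrate fiducial is just such a mark.

Why would softer X-rays do this? Dose in a thin sample scales as fluence times energy times the mass energy-absorption coefficient. Photon for photon, that comes to around ten times more at 5 keV than at 15. This is only a plausible explanation, and the shrinkage is not seen in every lab, so try mapping a spare cell twice on your own setup.

Here is your day at the beamline. Begin by photographing the cells, and do your focusing and dwell tests on ones you can sacrifice. Pick the lowest energy that excites the label well, such as 14 keV for lead or 15 for krypton. Map the label and keep the full spectra. If you work in batches, complete the entire batch before changing energy.

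Can you see the outline already? Then skip the second scan. Otherwise, go down to 5 keV and dwell just long enough to get an edge. Photograph again, measure the cells, and inspect the slow scan direction for distortion.

Next, fit the spectra, register on the fiducial, and compare your edge with a native element, perhaps zinc, from scan one. A gap beyond roughly one beam width means you should lower the dose or draw the boundary from that scan or your starting photograph.

Finally, lead's Mα line at 2.35 keV overlaps sulfur's Kα at 2.31. Where the maps align, subtract a Pb Lα map scaled on a sulfur-free standard. Where they don't, use phosphorus.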